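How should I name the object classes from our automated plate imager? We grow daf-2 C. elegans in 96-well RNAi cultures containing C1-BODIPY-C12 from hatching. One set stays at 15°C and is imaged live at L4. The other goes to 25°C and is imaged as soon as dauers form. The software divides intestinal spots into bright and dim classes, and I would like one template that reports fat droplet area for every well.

Your two sets are at different developmental stages, and that changes what the bright class contains. In L4 larvae, fed C1-BODIPY-C12 is strongest in gut granules, which are lysosome-related organelles, and weak in lipid droplets. In fresh daf-2 dauers, most bright, round objects are droplets. A single template will therefore either count granules as fat in the L4 wells or throw away real droplets in the dauer wells.

Build a template for each stage, and keep bright objects in the dauer droplet measurement. Then add daf-2; glo-4 control wells to both sets, since these worms lack gut granules. Match their stage, dye exposure and acquisition settings to the daf-2 wells beside them.

Inspect the raw images before classifying anything. A pattern that survives in the mutant owes little to granules, which is what you should expect in the dauers. Wherever the bright spots disappear, treat them as probable granules and measure droplets with fixed BODIPY or Oil Red O. Fixed staining should also reproduce any droplet size differences among your dauer hits.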